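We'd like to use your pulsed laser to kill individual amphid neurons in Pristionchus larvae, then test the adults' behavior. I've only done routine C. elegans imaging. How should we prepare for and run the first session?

Plan the first session around calibrating the laser and killing one recognizable pair in a few animals. Identifying cells is the hard part, so practice beforehand under DIC with a P. pacificus amphid map. Larvae soaked in 10 µg/ml DiI for about two hours provide landmarks. Get the behavioral assay working on single adults too, and arrange laser safety training.

Don't copy C. elegans names, or you may kill the wrong cell. Front to back, the dorsal DiI trio in P. pacificus is probably ADF, ASK, ADL rather than ASK, ADL, ASI. Count forward from ADL, whose axon enters the nerve ring laterally and branches. It is also the only one of the three that takes up DiO in adults, but check this in your larvae.

Bring newly hatched larvae, which are J2s because Pristionchus molts once in the egg. Mount three to five on a 3 to 5% agarose pad with 5 to 10 mM sodium azide in M9, and aim to recover them within 15 minutes. If recovery is poor, try 0.1 µm polystyrene beads on 10% agarose.

Use a 100x oil objective. With the rig's operator, align the beam to the crosshair, then raise the energy from a low setting on spare larvae until a few pulses visibly damage one nucleus and spare its neighbors. Bubbles or a ruptured cuticle mean too much energy. Choose animals lying on their sides, focus on the nucleus, and fire a few pulses per second until it scars or loses its outline. Do the deeper cell first, since damage above it obscures the view. Lost fluorescence alone may just be bleaching.

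Recover each larva in a drop of M9 onto its own seeded plate, and allow about three days at 20°C. Give mocks the same dye, anesthetic and time on the pad. Test the adults blind, including a response that should be unaffected, then confirm the kills with a fresh DiI fill, or by DIC for cells that don't fill. Exclude animals with a surviving target or damaged neighbors.

Five good animals would be a successful first day. Build toward 15 to 20 verified animals per group over several sessions, each with its own mocks.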